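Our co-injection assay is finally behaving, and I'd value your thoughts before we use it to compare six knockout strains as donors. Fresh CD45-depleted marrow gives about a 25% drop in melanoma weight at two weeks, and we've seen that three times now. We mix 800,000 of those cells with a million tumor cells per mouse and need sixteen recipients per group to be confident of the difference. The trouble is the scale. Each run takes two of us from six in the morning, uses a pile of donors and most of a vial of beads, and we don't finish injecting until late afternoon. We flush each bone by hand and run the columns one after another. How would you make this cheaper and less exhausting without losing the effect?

I'd try 100,000 marrow cells per mouse before starting the knockouts. Suppression by fresh stroma can be stronger at one cell per ten tumor cells than near equal numbers, so you might get a bigger effect with an eighth of the donors and beads. That doesn't hold everywhere, so check it before switching.

1. Compare 0, 30,000, 100,000, 300,000 and 800,000 cells with the tumor dose fixed, then confirm the best dose independently. If fewer cells suppress better, you'll also need fewer recipients.
2. Spin the marrow out. Cut one end of each bone, place it cut end down in a pierced 0.5 mL tube inside a 1.5 mL tube, and spin at 10,000 g for 15 seconds. Check yield and composition against flushing.
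3. Run columns in parallel on a multiposition magnet, filtering first to prevent clogs.
4. Try half the beads on spare marrow, checking CD45 carryover by flow.
5. Test two or three knockouts per run against shared wild-type and tumor-only groups, using independent donor preps across runs.

Keep sixteen recipients for now. That detects the full 25% effect, but partial loss in a knockout will need more, so treat this as a screen and repeat the hits.

If the full dose proves necessary, spinning and parallel columns should still save hours. I'd avoid frozen or cultured cells without a side-by-side test, since either could change the active population.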